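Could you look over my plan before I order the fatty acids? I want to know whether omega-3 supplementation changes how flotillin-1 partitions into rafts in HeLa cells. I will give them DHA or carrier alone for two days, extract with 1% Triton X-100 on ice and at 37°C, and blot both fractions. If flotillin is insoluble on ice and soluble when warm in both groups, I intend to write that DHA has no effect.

That pattern would leave your question open. Acylated reporters in wild-type and LpBBS2 mutant Lotmaria passim behave just that way, yet at 20°C they mostly pellet in wild type and dissolve in the mutant. DHA might produce a similarly hidden shift.

Extract both groups side by side at 4°C, 20°C and 37°C. Flotillin may need a different middle temperature, so go cooler if it dissolves in both groups and warmer if it dissolves in neither. Then fix that temperature, and judge DHA's effect on detergent resistance from pellet-to-soluble ratios across biological replicates.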